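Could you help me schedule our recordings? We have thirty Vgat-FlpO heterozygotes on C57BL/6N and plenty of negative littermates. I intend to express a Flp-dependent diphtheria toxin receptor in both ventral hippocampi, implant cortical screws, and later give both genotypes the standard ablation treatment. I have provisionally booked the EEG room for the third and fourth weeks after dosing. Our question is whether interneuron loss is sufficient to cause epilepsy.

Change the control group first. In a susceptible colony, roughly half of operated heterozygotes may seize without ablation, so a difference from negative littermates would not answer your question. That estimate rests on little evidence, and this plan will give you your own.

1. Randomize carriers to receptor plus toxin, receptor plus saline, or reporter plus toxin, keeping surgery identical. Describe any noncarriers separately.

2. Let them recover for two weeks, then obtain at least seven days of continuous baseline video-EEG. Extend this for rare seizures. At r seizures daily, the chance of seeing none in T days is exp(−rT), and clustering raises it.

3. Extend your booking through dosing and at least four weeks beyond. The clearest effect may come in week one, while later rates can approach the carrier background.

4. For each week, calculate every mouse's change from baseline, then subtract the control mean from the ablated mean. Check whether controls stay stable and whether baseline frequency predicts the response.

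If seizures precede dosing, an excess afterward supports only that ablation made existing epilepsy worse.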